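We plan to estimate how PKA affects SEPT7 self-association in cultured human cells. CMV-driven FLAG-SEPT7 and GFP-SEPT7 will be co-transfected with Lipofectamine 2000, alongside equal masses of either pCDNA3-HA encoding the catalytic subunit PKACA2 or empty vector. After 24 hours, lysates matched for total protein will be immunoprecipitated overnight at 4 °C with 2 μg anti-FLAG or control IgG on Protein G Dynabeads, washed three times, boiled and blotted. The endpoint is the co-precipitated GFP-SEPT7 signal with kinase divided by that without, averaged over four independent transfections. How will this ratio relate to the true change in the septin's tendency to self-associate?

The ratio will probably overstate any increase in self-association, and could hide or even reverse a decrease. It may well exceed one if PKA has no effect on binding at all.

Reading it as a change in binding requires similar amounts of the tagged septins in both conditions, which is unlikely here. The CMV enhancer contains several cAMP response elements, and free PKA catalytic subunit activates CREB, which drives transcription through them. Over 24 hours, cells with the kinase should therefore make more of both septins, perhaps severalfold as a rough estimate, depending on the cell line. More bait and more partner will bring down more GFP-SEPT7 at unchanged affinity, by a margin that could equal or exceed the effect we are seeking.

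Matching DNA mass and total protein does not equalise the tagged septins, and control IgG reports only nonspecific binding. Four transfections will simply reproduce the bias.

We will therefore blot the inputs for both tags and measure recovered FLAG-SEPT7, all within the linear range. Dividing GFP by recovered FLAG helps, but is insufficient because association also depends on partner concentration and on competition from endogenous SEPT7. We will adjust the septin plasmid doses, or use a promoter that responds less to PKA, until the inputs match. Only then will we read a change in GFP per unit of bait as altered association.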